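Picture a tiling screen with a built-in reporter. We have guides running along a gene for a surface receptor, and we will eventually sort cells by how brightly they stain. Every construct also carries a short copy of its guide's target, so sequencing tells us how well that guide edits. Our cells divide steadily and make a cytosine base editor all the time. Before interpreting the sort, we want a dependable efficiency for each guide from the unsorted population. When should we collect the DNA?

Most of you would wait until the end, say week four, because an edited base stays edited. But ask whose descendants fill the flask by then. If making active editor is costly, the poor editors win. That explanation is unproven, but measured editing can fall and replicates can diverge from about three weeks. A bigger flask won't save you, because coverage does nothing against selection.

So aim for days 10, 14 and 17, in at least two separate infections. Those dates come from just one cell line, which is why you also take days 3, 6, 21 and 27. Using guides with at least 100 reads throughout, graph average editing at positions 4 through 8. Look for a run of harvests near the top where replicates match and neighboring days match. Stop where editing or agreement turns down. If neither does, keep the late samples.

Now, within each infection, add up the edited reads across that run and divide by all the reads, for each guide and position. Check that the infections agree before combining them, and divide by the fraction of correctly paired guides and targets in an early sample.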